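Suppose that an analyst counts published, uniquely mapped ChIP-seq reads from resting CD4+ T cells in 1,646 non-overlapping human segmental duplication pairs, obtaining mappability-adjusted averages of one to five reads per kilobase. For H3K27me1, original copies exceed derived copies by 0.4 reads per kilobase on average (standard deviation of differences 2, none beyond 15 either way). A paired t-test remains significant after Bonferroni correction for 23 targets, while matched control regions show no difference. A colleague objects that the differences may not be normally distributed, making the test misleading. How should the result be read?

Your colleague may well be right that the differences are not normal, since low read counts often give skewed or heavy-tailed values. However, the paired t-test needs only their mean to be approximately normally distributed. With 1,646 pairs, that would fail only with extreme skew or a few dominant observations, and your bounds exclude both. A difference of 15 moves the mean by only about 0.009, against an observed 0.4.

The standard error is 2 divided by the square root of 1,646, or about 0.049, giving t of about 8.1. Bonferroni correction for 23 targets requires only about 3.1, so modest error in the tail approximation cannot close the gap.

Dependence between neighbouring pairs could make that standard error too small, but the variance of the mean would have to be about seven times larger to remove significance. That is unlikely with non-overlapping pairs and matched controls showing no difference.

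You can read the result as good evidence that original copies carry more H3K27me1 signal on average than derived copies in these cells, by 0.4 reads per kilobase, with an unadjusted 95% confidence interval of roughly 0.3 to 0.5. The normality objection does not change that conclusion.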